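A sample never enters an assay alone, and its company can silence the result. Consider preparing DNA for rapid Nanopore sequencing. You pipette extra extract to reach the recommended mass, and you may get a worse library. The elution buffer from one extraction kit reportedly inhibits the reaction, with sodium azide the suspect. Your calculation counted only the DNA.

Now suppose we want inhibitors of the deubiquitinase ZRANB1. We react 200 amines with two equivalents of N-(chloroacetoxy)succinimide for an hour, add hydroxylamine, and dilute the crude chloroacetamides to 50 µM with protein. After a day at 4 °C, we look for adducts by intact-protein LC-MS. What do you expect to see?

Once again, we have counted one ingredient and transferred several. The fragment is our DNA, and hydroxylamine, left over from destroying spare ester, is our elution buffer. That comparison tells you where to look, but which proteins suffer has to be learned by testing. ZRANB1 does lose its signal, probably because it is destabilised. So does OTUD7B, although its close homologue OTUD7A does not. Expect faint or missing protein peaks, with real inhibitors going unnoticed.

The sequencer can limit the volume, but we know of no safe hydroxylamine level for a sensitive protein. So test every target beforehand, under full assay conditions, with DMSO, hydroxylamine alone, and amine-free reactions both quenched and unquenched. Compare absolute intensities. Where hydroxylamine depresses them, leave it out, provided the unquenched blank shows mostly unmodified protein. Up to 50–100 µM ester may then remain, so include reagent-only wells and watch for additions of 76 Da. Reject compounds that label more than once, and confirm the remaining hits as purified compounds.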